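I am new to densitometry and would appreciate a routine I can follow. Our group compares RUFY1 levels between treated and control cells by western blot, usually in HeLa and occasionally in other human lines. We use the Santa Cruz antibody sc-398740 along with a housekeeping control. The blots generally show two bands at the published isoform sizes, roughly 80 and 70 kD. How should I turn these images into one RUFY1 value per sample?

For HeLa, base your value on the upper band alone. Molecular weight cannot establish identity, and this antibody's 70 kD band remains when RUFY1 is depleted. Adding that steady, unrelated signal makes both increases and decreases look smaller than they are.

1. Run the gel until the bands are well apart, and include a lysate depleted of all RUFY1 isoforms.
2. Outline the 80 kD band and an empty patch nearby, leaving the 70 kD band outside both.
3. On an image with light bands against a dark field, compute signal = band area × (band mean − empty patch mean).
4. Divide by the housekeeping signal, and express each ratio relative to that membrane's control average.
5. Confirm that the same outline gives a much lower value in the depleted sample.
6. Record the measurement as long-isoform RUFY1, and avoid describing it as total.

Support for this exclusion is limited to HeLa, so repeat the depletion check for each new line or antibody lot. In HEK293T, expect the long isoform to represent only about half of RUFY1.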